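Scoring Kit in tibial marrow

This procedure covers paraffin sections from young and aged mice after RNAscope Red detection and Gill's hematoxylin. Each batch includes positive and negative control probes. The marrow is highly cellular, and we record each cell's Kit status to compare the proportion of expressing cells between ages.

1. Outline cells on a brightfield photograph, but postpone scoring. Packed, dark nuclei can hide weak dots, leaving mainly strong expressers visible.
2. Rephotograph that field with the TRITC/Cy3 cube and count dots on the overlay. The red deposit itself fluoresces, revealing obscured signal.
3. Set cutoffs on the identically imaged negative control, because marrow autofluoresces.
4. Enter "not detected" only for cells below the fluorescence cutoff in batches with a working positive control, since degraded RNA also looks blank.
5. Log the positives that brightfield missed, because the size of this undercount is not established.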